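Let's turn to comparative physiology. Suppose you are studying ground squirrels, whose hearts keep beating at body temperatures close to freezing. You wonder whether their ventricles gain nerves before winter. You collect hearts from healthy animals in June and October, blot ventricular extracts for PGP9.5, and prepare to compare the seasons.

Which cells made that band? In healthy mice, most ventricular PGP9.5, also called UCHL1, comes from the muscle cells themselves. The evidence is narrow, and you would need denervated tissue to establish the share in squirrels, but you cannot assume the band represents nerves. So cut matched sections. Stain for PGP9.5 and troponin T, and measure only fibers lying outside myocytes. Divide their area by myocardial area, average per animal, and confirm with tyrosine hydroxylase. Measure myocyte size as well, because seasonal muscle growth would dilute an unchanged nerve supply.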